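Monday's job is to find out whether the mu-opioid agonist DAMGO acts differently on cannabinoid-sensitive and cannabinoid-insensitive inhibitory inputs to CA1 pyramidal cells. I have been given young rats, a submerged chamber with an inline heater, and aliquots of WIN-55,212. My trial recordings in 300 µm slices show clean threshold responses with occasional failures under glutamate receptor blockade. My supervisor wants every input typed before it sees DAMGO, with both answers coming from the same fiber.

I should type each input with just 2 minutes of 1 µM WIN, then wash in ordinary solution for about 5 minutes before DAMGO. The bath must run at 10-12 ml/min and about 32 °C, so I will measure both first.

I would normally wait ten minutes or longer for a full effect, but by then this lipophilic compound is hard to remove. Residual suppression could hide an opioid effect in precisely one of my groups. Adding AM251 would merely put another ligand on the receptors. All I need is a detectable dip, and I can expect around 40% from a sensitive fiber.

At one stimulus per 10 seconds, that dip will span few sweeps. I will average them with the failures and compare against matching windows from a 5-minute baseline. DAMGO goes on only after the mean has settled back into that range. Cells that stay low get more washing or get dropped.

The recovery is not widely established, so my first recordings will test pulse and wash alone. I also want some DAMGO-first controls, since a normal amplitude cannot exclude receptor interactions.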